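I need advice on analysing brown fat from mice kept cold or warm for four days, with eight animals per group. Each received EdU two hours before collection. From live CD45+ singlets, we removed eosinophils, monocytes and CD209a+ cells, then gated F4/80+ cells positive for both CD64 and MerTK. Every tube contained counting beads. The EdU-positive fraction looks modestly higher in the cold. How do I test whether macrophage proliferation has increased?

You can compare the groups directly. Cycling measurements in cold brown fat become misleading when F4/80 alone defines macrophages, because dividing monocyte-derived dendritic cells then get counted with them. Your gate requires both CD64 and MerTK and removes CD209a+ cells, so the labelling you measured can be assigned to macrophages.

Set the EdU threshold using tissue from an uninjected mouse taken through the same detection reaction, and apply it to both groups. For each animal, divide EdU+ macrophages by all macrophages, checking that there are enough positive events for a stable estimate. Use the beads to calculate total and labelled macrophages per depot.

Plot every mouse and report the difference between temperatures with its confidence interval. Welch's t-test is reasonable if the animals are independent and the values are not strongly skewed. Account for cage if they were housed together.

If the increase holds, report that cold raises macrophage proliferation at this time point. A short pulse does not measure how much of any accumulation comes from division, so recruitment may contribute too.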